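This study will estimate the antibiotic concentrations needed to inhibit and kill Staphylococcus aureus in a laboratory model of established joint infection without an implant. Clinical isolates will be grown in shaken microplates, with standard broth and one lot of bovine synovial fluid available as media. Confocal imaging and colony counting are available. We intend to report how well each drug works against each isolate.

Dosing will be scheduled by measured aggregate size. In shaken synovial fluid, S. aureus builds microscopic aggregates that enlarge into visible clumps within hours. Infected joints can hold both, and broth dosed at inoculation represents neither. The minimum inhibitory concentration (MIC) in bovine fluid can be around 4–30 times the broth value, typically climbing severalfold more with a six-hour delay. Because findings vary among laboratories, we will verify the effect for our isolates, drugs and fluid lot.

1. Cultures will contain about 10^5 colony-forming units/ml in 50 µl of fluid per well, shaken at 200 rpm and 37°C.
2. Pilot wells will be inspected hourly and imaged with SYTO 9 stain at 2, 6 and 9 hours and overnight. Isolates that never aggregate will receive only a comparison of fluid with broth.
3. The pilot will fix two dosing times. Provisional values are 6 hours for 5–30 µm aggregates and, more tentatively, 9 hours for visible clumps. Clumps can arrive within 1–2 hours, in which case the microscopic arm will be restarted and dosed earlier.
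4. At dosing, parallel wells will be sonicated (5 minutes, 45 kHz), treated with proteinase K (100 µg/ml, 30 minutes, 37°C) and counted. A Gram stain will confirm dispersal, because surviving clumps lower colony counts.
5. Intact cultures will receive 50 µl of double-strength drug in the same fluid. Loads will be matched between sizes and in broth and fluid controls dosed at inoculation.
6. After 24 hours, we will centrifuge the plates and read the MIC. We will then disperse and plate the cultures to find the concentration killing 99.9% of the load present at dosing.

Whether the two sizes respond differently is unsettled, so both will be tested. If MIC or killing differs, we will report them separately. If both agree, further work on that isolate and drug will use one size.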